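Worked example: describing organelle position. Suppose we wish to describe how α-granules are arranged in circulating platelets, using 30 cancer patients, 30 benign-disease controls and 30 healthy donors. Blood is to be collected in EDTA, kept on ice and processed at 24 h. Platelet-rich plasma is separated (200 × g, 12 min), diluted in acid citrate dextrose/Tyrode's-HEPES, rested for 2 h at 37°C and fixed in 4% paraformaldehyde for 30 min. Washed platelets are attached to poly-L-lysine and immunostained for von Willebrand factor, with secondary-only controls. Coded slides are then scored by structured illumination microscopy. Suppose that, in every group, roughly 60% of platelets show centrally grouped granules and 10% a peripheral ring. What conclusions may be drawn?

The images report where von Willebrand factor lies at the moment of fixation, about 26 hours after the platelets left the circulation. Central grouping could reflect their native arrangement, but anything that rounds a platelet or contracts its cytoskeleton gives the same signal.

The storage conditions do both. Chilling disassembles the marginal microtubule band, raises cytosolic calcium and remodels actin, turning discs into irregular spheres whose granules tend to crowd inward. Prolonged EDTA exposure adds swelling and distortion of the open canalicular system. Rewarming can reverse a brief chill, but the changes become largely irreversible over a day, so two hours at 37°C is unlikely to rescue them. Most platelets would be affected, which is enough to account for much of the 60%. If circulating platelets had only the scattered granules expected of resting discs, this procedure could still produce a centralised majority in every group. Secondary-only controls and coded slides would not reveal the problem, because the granules really have moved.

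A second possibility is that platelets from cancer patients are more easily triggered by handling and form peripheral rings in vitro. That predicts an excess of rings in the cancer group, whereas all groups show 10%, so there is no such difference to explain. The shared storage injury matters far more, and it could also have erased real differences between groups.

The figures therefore describe platelets stored cold in EDTA and then rewarmed, and the central majority is most likely an artefact. They establish neither the arrangement in circulation nor that cancer leaves it unchanged. Blood should instead be drawn into citrate or acid citrate dextrose, kept at room temperature and processed within an hour or two, with an aliquot fixed immediately. Splitting a few donations between the two procedures should show mostly dispersed granules in the promptly fixed samples and centralisation in the stored ones.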